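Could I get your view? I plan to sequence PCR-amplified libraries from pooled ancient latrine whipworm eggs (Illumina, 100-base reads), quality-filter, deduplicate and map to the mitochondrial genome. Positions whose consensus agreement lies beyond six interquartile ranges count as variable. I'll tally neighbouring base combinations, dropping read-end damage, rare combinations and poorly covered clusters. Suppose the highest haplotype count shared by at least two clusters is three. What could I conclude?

The question is whether processing could turn two real haplotypes into three. Flotation, sieving and lysis, however you do them, mainly change which eggs contribute DNA, so they tend to lose lineages. End repair and amplification can actually change the sequences you read.

If you use blunt-end repair, it copies deaminated overhangs, fixing damage into the library. Dropping read ends removes most of this, but interior deamination at a truly variable site could still create a third combination. I would expect that at roughly a percent or so of molecules, so it matters only if your rarity cutoff is similarly low or accepts one or two reads. Deduplication stops a single damaged molecule from posing as many.

PCR can also join two templates, producing a recombinant that survives end trimming and could recur in separate clusters. However, an incomplete strand must anneal to a homologous fragment from the other lineage and switch between closely spaced variants. That is a real concern with amplicons, but in a complex shotgun library such partners are scarce, and the products should fall below your cutoff.

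Finally, latrines can contain pig as well as human whipworm. Their mitochondrial genomes are divergent enough that competitive mapping should separate them readily.

Provided the third combination is comfortably above those error levels, you could conclude that the pool contains at least three mitochondrial haplotypes. With maternal inheritance, and barring uncommon substantial heteroplasmy, that means eggs from at least three female worms. It is a minimum, since many worms share a haplotype, short reads merge lineages that differ elsewhere, and your filters discard rare ones. The two clusters corroborate the count, but you cannot add them together or link them into whole genomes. Nor does the result count infected people, because one person could carry all three lineages.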